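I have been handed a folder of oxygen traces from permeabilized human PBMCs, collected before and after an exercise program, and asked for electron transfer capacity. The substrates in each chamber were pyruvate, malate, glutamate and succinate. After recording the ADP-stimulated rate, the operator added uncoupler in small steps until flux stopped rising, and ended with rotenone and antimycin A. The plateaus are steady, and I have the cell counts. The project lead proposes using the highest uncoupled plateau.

Is there any reason that plateau would understate capacity? In permeabilized PBMCs and platelets, it can happen when 0.5 mM octanoylcarnitine is injected during uncoupled respiration on NADH-linked substrates. Flux may step down, and anyone who treats the rate with the most fuels as maximal then records too small a number.

These chambers received only pyruvate, malate, glutamate and succinate as fuel. No octanoylcarnitine went in, so that inhibition cannot have occurred. This is the substrate mixture I would have chosen myself, and the uncoupler was titrated after all of it was present. The lead's proposal is right.

I will mark the highest stable uncoupled plateau in each trace, subtract the oxygen consumption remaining after antimycin A, and normalize to cell number. As always, I will glance at the ADP-stimulated rate to confirm that the uncoupled value is not clearly below it. Then I will pair each participant's values from before and after training and send the table. The job needs no extra chambers or repeat runs.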